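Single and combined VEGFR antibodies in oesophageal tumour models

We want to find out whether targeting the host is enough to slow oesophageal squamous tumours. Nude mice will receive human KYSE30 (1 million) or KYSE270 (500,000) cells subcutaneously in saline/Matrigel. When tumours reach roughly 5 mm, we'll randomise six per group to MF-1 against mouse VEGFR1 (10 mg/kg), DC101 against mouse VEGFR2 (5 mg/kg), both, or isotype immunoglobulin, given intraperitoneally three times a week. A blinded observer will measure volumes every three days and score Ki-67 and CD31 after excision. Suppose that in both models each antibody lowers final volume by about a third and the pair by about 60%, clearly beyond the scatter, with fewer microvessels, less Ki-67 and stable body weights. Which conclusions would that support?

I start from what receptor blockade in a xenograft relies on: the stroma must be mouse, the tumour's signals must work on that stroma, and the antibodies must distinguish the two species. The first two hold here, since these grafts recruit mouse vessels and human VEGF-A activates mouse receptors.

Could the antibodies also act directly on the KYSE cells? Oesophageal cancer cells can express VEGF receptors, and lower Ki-67 would fit direct inhibition. But MF-1 and DC101 are rat antibodies raised against the mouse receptors and are established as mouse-selective reagents. To explain these results, they would have to block the human receptors substantially, in two lines that both depended on that signalling for growth. I find that unlikely. Fewer microvessels fit the expected host action, and a poorer blood supply readily explains reduced proliferation.

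I also wonder whether small Matrigel implants under the skin represent oesophageal tumours. They depend heavily on new vessels, whereas a tumour in the oesophagus may use existing ones, and nude mice lack normal T cell responses. That could change the size of the benefit in patients, but it doesn't undermine this comparison, because every group shares those conditions and is randomised after tumours form.

So I would conclude that targeting host VEGFR1 or VEGFR2 is enough to slow both xenografts, and that blocking both does more than either alone at these doses, without toxicity evident in body weight. The histology supports an antiangiogenic contribution, although it doesn't identify the responsible host cells, since VEGFR1 is also present on myeloid cells. Two independent reductions of a third would leave about 44% of control volume, a 56% reduction, so the observed 60% fits independent effects and gives no evidence of synergy. The central claim, that host targeting suffices in these models, stands.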